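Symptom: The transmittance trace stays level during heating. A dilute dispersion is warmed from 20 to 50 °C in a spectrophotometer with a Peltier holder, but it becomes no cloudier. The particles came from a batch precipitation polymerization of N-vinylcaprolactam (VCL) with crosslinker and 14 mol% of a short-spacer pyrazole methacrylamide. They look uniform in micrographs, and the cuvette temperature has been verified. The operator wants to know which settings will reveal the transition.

Turbidity can report a poly(VCL) collapse only if VCL entered the particles. Fast-reacting methacrylamides with pyrazoles near the backbone can shut it out at about this loading while still forming excellent spheres. Slower scans cannot correct that.

**Diagnosis:** Dialyze and dry a portion, weigh it, and record its proton NMR spectrum in CDCl3 with weighed benzyl benzoate. Select a pyrazole resonance above 6 ppm that overlaps neither standard nor solvent. With integrals I and proton counts H, comonomer moles are n = n_std × (I/H)/(I_std/H_std). For sample mass m in grams and comonomer molar mass M, VCL moles are v = (m − nM)/139.2, neglecting crosslinker. If n/(n + v) approaches one, poly(VCL) signals are absent, and hydrodynamic size is the same at 20 and 50 °C, the fault lies in the synthesis.

**Remedy:** Remake the particles with a long-spacer pyrazole methacrylate. Alternatively, reduce the loading or give VCL and crosslinker a head start of about three minutes. A delay only lessens the excess of comonomer, so tune it against the measured composition.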